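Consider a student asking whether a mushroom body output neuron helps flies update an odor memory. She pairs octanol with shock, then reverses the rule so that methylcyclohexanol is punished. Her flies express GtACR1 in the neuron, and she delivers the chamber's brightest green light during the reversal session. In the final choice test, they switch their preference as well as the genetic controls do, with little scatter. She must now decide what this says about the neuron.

Her result is precise but inconclusive. Silencing can alter learning under faint light while leaving it apparently intact under the brightest, although the cause and prevalence of this pattern remain unsettled.

She should therefore repeat the reversal at 1, 5, 20 and 100 percent intensity, with identically lit controls at each step. Each effect is the experimental mean minus its control mean, reported with an interval corrected for multiple comparisons. A genotype-by-dose interaction tests whether the effects differ. A deficit that replicates in faint light supports a contribution there, despite the original null.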